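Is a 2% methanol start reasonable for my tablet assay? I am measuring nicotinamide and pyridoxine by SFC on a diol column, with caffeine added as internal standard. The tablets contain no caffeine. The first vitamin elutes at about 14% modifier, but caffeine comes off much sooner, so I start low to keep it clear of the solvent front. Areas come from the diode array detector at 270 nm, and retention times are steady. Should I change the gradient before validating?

Keep your 2% start and go ahead with validation.

An early internal standard does deserve a second look when the areas come from electrospray MS. While the mobile phase is mostly CO2, the spray can pulse, even with make-up solvent. The standard then arrives on time but with an erratic area, which spoils every ratio calculated from it. In that setting, with a first analyte needing 14% modifier, you would try starting at about 10%.

Your areas, however, come from a diode array detector. Absorbance is measured in a flow cell, so there is no spray to pulse. Your low start is doing useful work by separating caffeine from the solvent front, and raising it could cost you that separation.

Make about six replicate injections and check resolution and area ratio precision against your usual limits. Then plot the vitamin-to-caffeine area ratio against concentration for your calibrants, check recovery from spiked placebo, and read the tablet extracts from those calibration lines.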